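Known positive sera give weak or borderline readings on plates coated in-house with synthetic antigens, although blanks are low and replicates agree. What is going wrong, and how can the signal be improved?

Most likely the antigen coats poorly or its epitope is hidden against the plastic, both common with short peptides. In order of likelihood:

- For poor coating or presentation, use biotinylated peptide with a spacer at about 1 µg/mL on streptavidin plates, or a BSA conjugate.
- If conditions are too stringent, titrate antigen at 1 to 10 µg/mL on high-binding plates against serum at 1:50 to 1:400, then titrate the conjugate.
- If the stock has precipitated or oxidized, dissolve fresh material and freeze aliquots.

Compare current, fresh and biotinylated antigen in one run, judging by the separation of positives from negatives. Include wells coated with IgG from the serum species to check detection. If only those are strong, the sera probably need other or conformational epitopes, so try other peptides or recombinant protein.

If peptides share a well, also test each alone. Pooling weakens signals in some assays, though not all, probably because fewer antibodies can bind with both arms.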